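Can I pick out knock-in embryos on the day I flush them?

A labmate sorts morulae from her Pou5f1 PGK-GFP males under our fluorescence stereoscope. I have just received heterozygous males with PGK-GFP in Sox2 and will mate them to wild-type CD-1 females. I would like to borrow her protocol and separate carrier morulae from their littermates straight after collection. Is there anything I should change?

Your cassette sits in Sox2, which becomes strongly transcribed by the embryo later than Pou5f1. Even with its own PGK promoter, a reporter can follow that host timing, appearing around eight cells in her line but only in blastocysts in yours. Your morulae will probably all look dark, although half are carriers. Culture them to about E4.5, score them beside wild-type embryos, and check that roughly half glow. This pattern is known from just two loci, so genotype some bright and dark embryos before trusting the sort.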